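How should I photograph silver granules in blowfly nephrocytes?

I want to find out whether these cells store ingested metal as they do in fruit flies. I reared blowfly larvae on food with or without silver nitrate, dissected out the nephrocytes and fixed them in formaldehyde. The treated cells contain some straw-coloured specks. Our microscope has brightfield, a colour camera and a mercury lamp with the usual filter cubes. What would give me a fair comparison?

Best answer: Try darkening the specks with ultraviolet light first, because yellowish silver deposits are easily missed in brightfield. In fixed Drosophila garland cells, about 10 seconds of mercury-lamp light through the DAPI cube turns them permanently brown. That is a qualitative observation, so test it on spare blowfly cells, photographing after 0, 5, 10, 20 and 40 seconds in total. If they darken, take the shortest time beyond which nothing changes. Give every field that same exposure through the same objective before its brightfield photograph, including the untreated cells, which should show no brown granules.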